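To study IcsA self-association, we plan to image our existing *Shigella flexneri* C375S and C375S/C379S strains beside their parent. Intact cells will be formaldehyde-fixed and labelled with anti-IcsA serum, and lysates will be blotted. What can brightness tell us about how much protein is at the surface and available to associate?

Brightness is surface protein multiplied by antibody bound per molecule. For these mutants, the second term falls to nothing with one polyclonal or more, although export continues and Westerns look normal. Darkness therefore cannot give the first term, nor prove dimerization, which is just one possible cause.

Export needs a separate probe. Add proteinase K to intact cells and blot, requiring a protease-sensitive periplasmic protein to survive. Then stain a triple FLAG placed after residue 737. Count mutants with parent-like digestion and surface FLAG as exported, and image them through the tag.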